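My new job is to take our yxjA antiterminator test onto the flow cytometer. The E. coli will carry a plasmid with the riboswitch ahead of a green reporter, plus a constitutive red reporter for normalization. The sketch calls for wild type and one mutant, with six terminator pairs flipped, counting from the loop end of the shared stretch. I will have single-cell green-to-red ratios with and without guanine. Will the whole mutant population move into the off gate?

Six flips from the loop end is the detail that stops me. In the yxjA plasmid reporter, four or more from that end impair termination although every pair remains complementary. Termination survives six from the far end, so direction matters too. A cytometer will see the same readthrough, and I could mistake it for evidence against the antiterminator.

I'll build cumulative one-, two- and three-pair flips from each end and compare their ratios with wild type in both media. I expect two to suffice, and will extend only if switching continues.

Any population that stays bright gets a follow-up. I'll cut the aptamer, upstream antiterminator strand included, identically from mutant and wild type, then run them with blank and no-terminator cells. The shortened wild type must be dim. If the mutant exceeds it by more than the scatter among culture medians, its terminator leaks, and I'll flip fewer pairs or change ends. If they are equally dim, I'll look for stray pairing with the removed sequence and redesign.

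I'll base the test on the smallest mutant that occupies the off gate in both media.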